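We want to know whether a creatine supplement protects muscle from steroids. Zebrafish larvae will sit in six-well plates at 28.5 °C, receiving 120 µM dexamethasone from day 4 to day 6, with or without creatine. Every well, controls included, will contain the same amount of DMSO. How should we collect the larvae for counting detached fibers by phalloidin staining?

Solvent toxicity is the usual worry, but your matched DMSO controls cover it. I am more concerned that you will score breakage in something that is barely being used. When spare capacity is lost, nothing need fail until demand rises. Cells depleted of the export protein SEC23A, for instance, deliver small amounts of cargo almost normally but lag with large amounts, probably because a related protein can manage light traffic.

Your larvae are the lightly loaded cells. They mostly lie still, probably pulling too gently to tear weakened fibers, so creatine would have no visible damage to prevent and could be wrongly dismissed.

Dexamethasone-treated larvae can stain normally even with their atrophy genes induced. To expose the weakness, finish treatment with an hour at 39 °C, awake and swimming, then anesthetize and fix promptly. Keep unheated siblings at 28.5 °C. Pilot the challenge so that dexamethasone alone gives mild detachment while vehicle controls stay nearly intact, and check that creatine does not change how much the heated larvae swim.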